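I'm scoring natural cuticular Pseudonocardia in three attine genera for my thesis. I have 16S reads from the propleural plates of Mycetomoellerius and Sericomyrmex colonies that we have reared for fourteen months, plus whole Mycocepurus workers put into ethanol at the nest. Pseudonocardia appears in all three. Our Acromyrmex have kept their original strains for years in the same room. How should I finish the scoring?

Pseudonocardia reads can come from bacteria gained in captivity or living in the gut, as well as from native cuticular populations. Your reared ants may have been colonized, however stable Acromyrmex is, and your Mycocepurus signal may be a nearly identical internal form. Score all three as unknown today.

Next, preserve newly emerged workers and foragers at several wild nests per species, and sequence plates and guts separately. Consistently positive wild plates mean presence. Well-sampled negative plates mean absence in that population, with any captive positives reported as probable laboratory acquisition.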